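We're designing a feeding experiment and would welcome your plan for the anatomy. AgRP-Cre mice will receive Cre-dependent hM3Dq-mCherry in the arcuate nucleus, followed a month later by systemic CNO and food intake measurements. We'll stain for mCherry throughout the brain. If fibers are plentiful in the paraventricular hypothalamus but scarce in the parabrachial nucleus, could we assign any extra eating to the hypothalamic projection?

That staining alone wouldn't support it. Systemic CNO can excite the cell bodies, so output could rise even through axons with no visible tag. In the VTA projections of TH-Cre mice, hM4Di-mCherry can label a smaller territory than unfused mCherry. The same gap hasn't been established for your receptor and circuit, so make that comparison before naming a pathway.

Prepare several mice with each construct. Your mCherry-only controls will serve if their serotype, promoter, titer, injection and expression time are comparable. Process equivalent arcuate and target sections in one staining run, use identical imaging settings, and judge fiber labeling against the number and distribution of labeled arcuate neurons. Describe the fusion images as showing detectable receptor. To say parabrachial output is unchanged, you would need transmitter release measurements there in intact animals, with and without CNO.

Should the labeled populations differ, co-express a distinguishable cell-filling reporter with hM3Dq before interpreting the fibers. Should cells and fibers both agree, use your fusion map. Should matching populations give wider mCherry labeling, include those extra targets as possible contributors to feeding.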